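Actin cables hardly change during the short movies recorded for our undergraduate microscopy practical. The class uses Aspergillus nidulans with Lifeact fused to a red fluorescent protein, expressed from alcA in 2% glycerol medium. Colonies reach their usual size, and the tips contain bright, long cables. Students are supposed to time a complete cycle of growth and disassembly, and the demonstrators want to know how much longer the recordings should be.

Change the medium first, because longer recordings would probably just time an artefact. Glycerol permits enough Lifeact expression to stabilize cables, slowing elongation roughly sixfold with the GFP fusion, even when colonies look normal. Grow and image the class cultures in minimal medium with 2% threonine and 0.01% glucose. This partly repressed induction makes less Lifeact than glycerol does. The recipe rests on little data, and a red fusion needs its own calibration, so try neighbouring glucose concentrations. Use the dimmest that shows traceable cables, and check for speeds around 0.4–0.6 µm/s.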